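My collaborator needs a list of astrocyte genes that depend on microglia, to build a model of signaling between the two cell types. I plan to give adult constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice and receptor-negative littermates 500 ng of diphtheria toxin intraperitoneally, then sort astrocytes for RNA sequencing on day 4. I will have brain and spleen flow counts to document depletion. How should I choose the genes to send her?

Add a 50 ng arm, with its own injected receptor-negative littermates, and collect lungs at 24 hours before choosing any genes. Your 500 ng dose removes lung interstitial macrophages and some lung monocytes as well as reducing microglia. Astrocytes might respond to those peripheral losses, which spleen counts cannot exclude. The lower dose depletes the lung macrophages without reducing microglia, making it the natural first comparison, though how well it works as a control is unsettled.

In companion mice at both doses, count CD11b-positive, CD64-positive interstitial macrophages apart from monocytes and alveolar macrophages. Verify preserved microglia on days 3 and 4 after 50 ng, and reduced microglia on day 4 after 500 ng. Sequence all four groups together and compare genotypes within each dose.

Genes that respond at 50 ng can change without microglial loss, although the signal need not come from the lung. Genes responding only at 500 ng may still reflect monocyte loss or stronger or longer lung depletion. Send her that second set as candidates, and require confirmation by a validated, more selective method before she models them as dependent on microglia.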